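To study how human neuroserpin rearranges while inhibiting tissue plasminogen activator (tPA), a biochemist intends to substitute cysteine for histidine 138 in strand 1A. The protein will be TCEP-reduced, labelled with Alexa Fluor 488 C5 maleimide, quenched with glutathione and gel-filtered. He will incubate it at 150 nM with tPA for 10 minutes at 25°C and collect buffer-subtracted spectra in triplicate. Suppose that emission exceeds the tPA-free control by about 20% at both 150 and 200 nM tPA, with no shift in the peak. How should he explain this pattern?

Alexa Fluor 488 is fairly insensitive to polarity, but nearby residues such as tryptophan and tyrosine can quench it. Brightening without a peak shift therefore fits altered contacts around the dye, as expected when the cleaved reactive loop inserts and sheet A expands.

The dye could conceivably prevent normal inhibition. However, strand 1A lies at the sheet's edge, away from the loop that tPA recognises and the central insertion site, and the linker is flexible. Serious interference is unlikely, and an unreactive protein would hardly give a tPA-dependent response that levels off near equimolarity.

Timing matters more. Neuroserpin–tPA complexes are unusually short-lived for a serpin, so a ten-minute sample can contain appreciable released, cleaved neuroserpin. Both species have an inserted loop, so this limits assignment of the signal to one species without undermining the evidence for rearrangement.

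He should explain the increase as a tPA-induced change around residue 138, most likely relief of quenching accompanying loop insertion. The matching responses suggest that nearly all the reactive neuroserpin has already reacted at 150 nM tPA. This is consistent with a 1:1 interaction, although it does not measure inhibition stoichiometry. SDS-PAGE at ten minutes would show the proportions of complexed and cleaved protein.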